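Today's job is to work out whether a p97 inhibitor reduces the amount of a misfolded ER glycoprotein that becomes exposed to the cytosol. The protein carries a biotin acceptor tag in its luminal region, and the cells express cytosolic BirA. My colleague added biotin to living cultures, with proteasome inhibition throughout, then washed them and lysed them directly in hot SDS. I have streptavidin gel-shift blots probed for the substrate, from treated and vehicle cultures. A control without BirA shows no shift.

The biotin was attached by a cytosolic enzyme while the cells were still intact. That means a shifted molecule had its tag exposed to the cytosol, and hot SDS prevented further labeling after lysis.

I would worry if cytosolic arrival were being inferred from a 16,000×g digitonin supernatant. Small ER-to-Golgi carriers remain in that fraction, so their contents get counted as free even when BiP is absent. Here, nothing is assigned a location by sedimentation. A molecule that has stayed inside the ER or a carrier is out of BirA's reach and runs in the unshifted band. A high-speed clearing spin would have nothing to correct.

So I can analyze these as usual. For each lane, I'll calculate shifted / (shifted + unshifted), using exposures in the linear range, and compare inhibitor with vehicle within each experiment. The sample lacking BirA supplies the background. I'll describe the result as accumulation of cytosol-exposed substrate under proteasome inhibition, which is what I was asked about. Whether those molecules have fully left the membrane is a separate question.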